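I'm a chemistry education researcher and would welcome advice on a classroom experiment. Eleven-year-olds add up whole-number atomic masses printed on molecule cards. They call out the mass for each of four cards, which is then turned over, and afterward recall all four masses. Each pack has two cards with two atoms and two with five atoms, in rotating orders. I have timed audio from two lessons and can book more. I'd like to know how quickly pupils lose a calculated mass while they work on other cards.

Your most important predictor to add is the size of the card each mass came from. Expect five-atom masses to be remembered worse, although the time spent calculating them is no part of their retention interval. Your packs tie this disadvantage to delay. A small first card is always followed by two large cards, while a large first card is followed by only one. A simple curve could therefore suggest that waiting helps memory.

Begin by transcribing the called and recalled masses. Treat faithful recall of a miscalculated mass as a success.

Next, make an accuracy table by card position, own card size and number of large cards still to come. Compare delays only between cells with identical position and own size. Discard the first-position contrast, which has no such match. The last position offers no contrast in later cards.

Then fit this model, giving each position its own level:

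logit(P correct) = pupil intercept + position + lesson + b × own card large + d × later large cards.

The coefficient b measures the cost of a mass's own calculation. Take its size from your recordings, since cards may behave differently from ordinary sums. The coefficient d measures forgetting. Replace the count with seconds spent solving later cards to get your rate.

Run the model again without b. If d approaches zero or becomes positive, card size was probably concealing forgetting. Also see whether wrong recalls equal partial masses more often than other numbers equally near the answer. That would support competition from subtotals, which remains an untested explanation.

Do book more lessons. With two large cards in every pack, you cannot disentangle earlier, own and later sizes all at once. Build packs with zero to four large cards, choosing each size independently, and counterbalance orders over lessons because pupils improve with practice.

Finally, examine each position and lesson before combining them. Report the rate as loss during further calculation, since it includes interference along with any decay.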